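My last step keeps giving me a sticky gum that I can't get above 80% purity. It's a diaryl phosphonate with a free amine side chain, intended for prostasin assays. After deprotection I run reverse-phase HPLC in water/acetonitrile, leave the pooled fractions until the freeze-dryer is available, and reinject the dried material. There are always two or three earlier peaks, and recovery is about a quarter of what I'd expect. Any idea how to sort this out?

Your phosphonate is probably hydrolysing while the fractions wait, helped by the free amine in unbuffered water. Put 0.1% TFA in both solvents, collect on ice, and freeze immediately, ideally purifying only when the freeze-dryer is free. The TFA salt should also chromatograph better and is likelier to be a solid.

To confirm, run LC-MS on a fraction immediately and again the next day. Look for growing monoester (76 lighter for phenyl esters) and free phenol. If the peaks are already in the crude, shorten the deprotection and avoid basic workup and methanol. If you're removing a phthalimide, hydrazine can cleave the esters, so for a lysine-like chain consider carrying an azide instead and reducing it with polymer-supported triphenylphosphine in wet THF.

If losses persist, purify the protected precursor thoroughly, deprotect, and precipitate the salt from cold ether, skipping HPLC. Ether trituration often solidifies gums too. Store it dry at minus 20 °C, with assay stocks in anhydrous DMSO.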